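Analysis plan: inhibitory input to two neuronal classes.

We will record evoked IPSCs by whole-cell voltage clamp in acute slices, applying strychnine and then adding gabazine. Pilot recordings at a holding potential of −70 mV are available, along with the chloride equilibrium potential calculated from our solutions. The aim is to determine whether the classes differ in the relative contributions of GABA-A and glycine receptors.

We will measure both components' current-voltage relations in every cell, from −105 to +15 mV. Strychnine-resistant current defines GABA, and control minus strychnine, at matched corrected voltages, defines glycine. The outcome will be g_GABA/(g_GABA + g_gly), using slopes at −60 mV.

A single holding potential could conceal one component and mask class differences, because the reversals can lie 10–15 mV apart and up to roughly 30 mV below calculated ECl. As evidence for this is inconsistent, we will check and report each cell's two reversals.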